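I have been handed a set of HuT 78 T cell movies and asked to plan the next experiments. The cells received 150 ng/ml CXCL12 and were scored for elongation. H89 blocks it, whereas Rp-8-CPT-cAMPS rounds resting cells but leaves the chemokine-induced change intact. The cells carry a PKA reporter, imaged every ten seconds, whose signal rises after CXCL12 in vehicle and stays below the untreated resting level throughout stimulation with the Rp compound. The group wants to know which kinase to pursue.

A quick write-up based on H89 alone would credit PKA with a response that these cells make while PKA is suppressed. H89 inhibits several other kinases, so I would ordinarily trust the more selective drug.

Is there a reason to distrust it here? Rp compounds can fail when a strong stimulus generates enough cAMP to displace them. CXCL12 can raise cAMP despite Gi coupling, as it does in CEM cells with help from calcium. If I had only the outlines, with an effect at rest and none after stimulation, I would reduce the chemokine three- to fourfold before deciding.

But an outcompeted antagonist would let PKA activity rise, and our reporter stays down at the full dose, in the very cells that elongate. The vehicle trace shows that it can detect activation. The drug is doing its job, so I can skip that titration and follow up H89's other targets in the usual way.

First, I will finish the quantification, taking roundness as 4 × area/(π × major axis²) near five minutes. I will plot each condition's change from its own resting value beside its reporter trace.

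Second, I will compare our H89 concentration with its known kinase selectivity. ROCK, MSK1 and S6K1 are among its targets, and ROCK is the natural starting point because it regulates the myosin contraction that shapes a polarized T cell.

Third, I will test chemically unrelated inhibitors of the leading candidate at our usual 150 ng/ml CXCL12, including vehicle, unstimulated and viability controls. For ROCK, I will also check whether those drugs and H89 reduce phosphorylation of its substrate MYPT1.

Fourth, I will confirm any hit by knockdown, since the new drugs will have side effects too.

I will tell the group that elongation under these conditions does not require detectable PKA activation, and that H89 probably blocks it through another target, still to be identified.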